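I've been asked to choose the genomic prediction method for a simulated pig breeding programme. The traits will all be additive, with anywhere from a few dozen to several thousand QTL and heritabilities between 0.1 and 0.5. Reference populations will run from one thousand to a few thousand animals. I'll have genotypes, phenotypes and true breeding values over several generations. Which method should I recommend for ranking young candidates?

The few dozen QTL at the bottom of that range stand out, because QTL number largely settles which model wins. At about 50, a tuned random forest beats GBLUP even on a purely additive trait. Its margin is larger with 1,000–2,000 reference animals and heritability near 0.1, just where I'd be tempted to play safe with a linear model. By 100 QTL the lead is gone. Going from 50 to 5,000 costs the forest about 0.1 in accuracy and GBLUP almost nothing, so an average over traits would hide what I need.

Trees probably benefit from splitting early near large QTL. If so, BayesB might do as well, and I'll include it. I can skip residual neural networks, which need about 10,000 animals or more, and support vector regression, which runs slightly behind GBLUP.

First, I'll cross 50, 100 and 5,000 QTL with reference sizes of 1,000, 2,000 and 4,000 and heritabilities of 0.1 and 0.5. Smaller reference sets will sit inside larger ones.

Second, I'll reserve a replicate for tuning, choose the forest's markers per split and leaf size against its true breeding values, and freeze the settings for each scenario.

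Third, I'll fit every model to the same remaining replicates and correlate predictions with true values in a later generation.

Fourth, I'll subtract GBLUP's accuracy within each replicate and report each scenario's mean difference and standard error.

Fifth, I'll regress true on predicted values and report the slopes. GBLUP's will be near one and the forest's above one, because its predictions are compressed. Wherever magnitudes matter, I'll rescale using the slope from the tuning replicate.

I'll recommend GBLUP for the highly polygenic traits and the 100-QTL traits with small reference sets. For traits near 50 QTL I'll recommend the tuned forest, unless BayesB matches or beats it, in which case I'll take BayesB.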